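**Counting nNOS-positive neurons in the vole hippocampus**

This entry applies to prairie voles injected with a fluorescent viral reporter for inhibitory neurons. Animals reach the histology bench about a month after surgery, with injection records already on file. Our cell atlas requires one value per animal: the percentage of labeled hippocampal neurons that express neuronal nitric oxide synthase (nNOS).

1. Fix briefly in 1% paraformaldehyde, avoiding 4% even for perfusion. The stronger solution can conceal half the positives in mice, and shortening exposure alone may not restore them.
2. Pilot one, two and four hours at 4°C beside a 4% control, because this is unvalidated in voles. Keep the shortest time preserving structure and reporter.
3. Image thin confocal planes, because nearby pyramidal cells may now stain too.
4. Record 100 × double-positive somata / reporter-positive somata as a minimum, because some cells stain only in their processes.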